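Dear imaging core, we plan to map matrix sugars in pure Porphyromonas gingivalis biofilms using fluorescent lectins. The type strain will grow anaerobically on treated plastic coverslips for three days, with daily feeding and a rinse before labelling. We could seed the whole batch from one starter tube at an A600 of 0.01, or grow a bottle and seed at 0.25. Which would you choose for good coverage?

Your options differ in how much material is pushed into an assembly process. Such processes often have a best operating point, beyond which further encouragement costs product. Makers of premixed magnesium phosphate bone cement meet this when they mill powder finer to promote reaction and get far less of the mineral struvite, probably because water entry is restricted.

The bottle is your finer powder, in pattern if not in mechanism. It promises more coverage but could leave empty fields, wasting your booking or suggesting that the lectins don't bind.

For this strain on plastic, heavier seeding can diminish or abolish the biofilm. The trend is unexplained and hasn't been quantified, but 0.01 establishes well despite daily feeding, so take the single tube. Wash a 48-hour culture once in PBS and dilute it into pre-reduced brain heart infusion with hemin and menadione. Change three-quarters of the medium each day and rinse gently at 72 hours. Check a spare coverslip with crystal violet, and if coverage is thin despite cloudy medium, go down to 0.003 first.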